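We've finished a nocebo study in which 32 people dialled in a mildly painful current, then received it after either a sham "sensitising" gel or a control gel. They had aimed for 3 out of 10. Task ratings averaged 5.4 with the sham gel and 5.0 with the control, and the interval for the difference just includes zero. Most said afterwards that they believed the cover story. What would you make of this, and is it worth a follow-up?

I'd call it inconclusive but compatible with a modest nocebo effect, and worth a follow-up once you've addressed the calibration. Your interval presumably runs from about zero to 0.8 points. The more striking result is that a current set to 3 was rated 5 even with the control gel, though the within-person difference is still your measure of nocebo.

My best guess is that people controlled the shocks during calibration but not in the task, and self-delivered, predictable shocks tend to hurt less. The warning may also have made them anxious in both conditions, shrinking the contrast, or either gel may have changed electrode contact. Sensitisation is another candidate. Plot ratings by trial: an immediate jump points to context or gel, whereas a climb suggests sensitisation. Check gel order too.

For the follow-up, I would do this:

1. Calibrate with computer-delivered shocks in random order, using the task's timing and rating scale. Confirm the level with about ten trials, adjusting until ratings sit near 3. If you keep the dial for speed, set a lower target and pilot how much lower it needs to be. Simply having people redial between blocks is unlikely to help, since each new setting carries the same bias.
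2. Pilot six to eight people, comparing self-triggered and computer-triggered shocks with and without gel, to locate the jump.
3. Use the same gel under both labels, describe the control as definitely inactive, counterbalance sites and order, and blind whoever collects ratings.
4. Add conditioning by covertly raising the current at the sham site to about 6 for ten or so trials, with ethical approval, then test at equal currents. This usually strengthens the effect, but skip it if your question concerns suggestion alone.
5. Collect expected pain ratings before each block, since believing the story doesn't guarantee expecting more pain.
6. Preregister and power for the smallest effect you care about. Assuming a paired design, your result implies a standardised effect near 0.35, needing about 67 people for 80% power. An effect of 0.3 needs about 90.

Report the present study with its estimate, interval and calibration shift.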